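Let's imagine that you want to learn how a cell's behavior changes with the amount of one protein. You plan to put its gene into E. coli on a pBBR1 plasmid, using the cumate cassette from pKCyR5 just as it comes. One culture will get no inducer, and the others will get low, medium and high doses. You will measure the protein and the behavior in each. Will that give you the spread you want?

That cassette encodes the evolved repressor, and its two substitutions, S110G and A171V, matter here. They raise expression without cumate, and together they make low doses act strongly. Your baseline rises and your settings crowd together. Spacing the doses differently cannot lower that baseline. So put back both serine 110 and alanine 171, and keep the P_CymRC promoter and codon-optimized repressor gene. You get a wider dose response and less background than even the canonical circuit gives. Titrate this revertant from 2.5 to 200 µM, and treat the ethanol-only culture as low expression rather than none.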